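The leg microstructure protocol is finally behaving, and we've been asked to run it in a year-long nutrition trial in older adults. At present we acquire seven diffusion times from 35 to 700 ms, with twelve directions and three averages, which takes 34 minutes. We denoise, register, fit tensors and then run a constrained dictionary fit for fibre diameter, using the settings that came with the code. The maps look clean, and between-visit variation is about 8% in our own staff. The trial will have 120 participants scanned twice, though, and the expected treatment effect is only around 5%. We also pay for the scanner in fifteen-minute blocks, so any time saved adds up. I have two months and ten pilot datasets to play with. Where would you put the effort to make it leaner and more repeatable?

I would put repeatability first, starting with the fit. If your 8% is a within-person coefficient of variation, two arms of 60 give roughly 67% power for a 5% effect. Reaching 6% gives about 90%, before dropout.

- Spend two weeks on the inherited settings. If free diffusivity is fixed to axial diffusivity, it is probably too high, which shrinks diameters and their differences. Calibrate the ratio from free fits to your pilots' region-averaged radial curves, expecting about 0.9, and centre the tau range on those fits. Vary the dictionary range, spacing and tau constraint, and compare regional with voxelwise fits. Check that a simulated 5% change survives, because tight constraints can improve repeatability by suppressing real differences.
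- Spend the next two subsampling the pilots. Try four times, near 35, 100, 300 and 700 ms, with twelve directions and two averages, which takes about 13 minutes and should fit two blocks including setup. Denoise after subsampling so discarded data cannot help. If 700 ms gets noisy, restore its third average.
- Use the second month to scan ten to fifteen older adults twice, since staff probably flatter the protocol. Recheck the calibration, which may differ in them. Standardise ankle angle, slice position, time of day and prior rest, and avoid hard exercise for 48 hours. Check fat suppression and include a quick Dixon scan.

Then freeze the pipeline, choose one primary muscle and analyse follow-up adjusted for baseline. If variation stays above 7%, pay for another block and acquire twice with repositioning.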